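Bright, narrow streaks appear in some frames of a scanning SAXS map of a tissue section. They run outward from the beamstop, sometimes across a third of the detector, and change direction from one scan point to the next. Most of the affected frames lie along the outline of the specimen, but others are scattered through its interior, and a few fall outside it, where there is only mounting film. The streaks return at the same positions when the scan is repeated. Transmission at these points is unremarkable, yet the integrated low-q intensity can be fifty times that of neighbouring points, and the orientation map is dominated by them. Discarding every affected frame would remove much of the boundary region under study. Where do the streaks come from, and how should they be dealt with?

These are almost certainly edge streaks, produced by reflection, refraction and scattering where the beam grazes a sharp interface. The outline supplies most of them, cracks, holes and folds explain the interior ones, and scratches or creases in the film explain the rest. Such edges absorb little, so transmission looks normal. To confirm, overlay the streak directions on a micrograph, where they should run perpendicular to the edges.

Mask the streaks within each frame. Regroup into azimuthal bins of 1 to 2 degrees and, at low q, flag narrow peaks about five robust standard deviations above a running median spanning 30 degrees. Widen each wedge by a few degrees, mask its opposite too, and extend both along the streak's full length. Then fit intensity and orientation to the remaining bins, treating masked ones as missing. Check on clean frames that real tissue arcs survive.

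Where fibres parallel the boundary, their equatorial scattering can lie under the streak. There, use higher q, since streaks fade steeply, or a meridional collagen reflection if present. Flag points that lose more than about a third of their azimuth, and check that your conclusions hold with wider masks.

Next time, use taut, clean film and, if the specimen allows, mount it in buffer, which reduces edge contrast by displacing air.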